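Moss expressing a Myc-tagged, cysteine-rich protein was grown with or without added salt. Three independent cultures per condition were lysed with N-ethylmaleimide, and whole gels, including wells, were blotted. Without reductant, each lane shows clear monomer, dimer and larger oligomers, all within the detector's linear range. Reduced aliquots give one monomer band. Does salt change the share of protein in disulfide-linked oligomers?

Begin with what places a subunit in a band. SDS disrupts most noncovalent contacts, so a subunit with no disulfide to a partner runs as monomer, while linked subunits run as dimer or oligomer. Each carries one tag. Given comparable transfer and detection, the background-subtracted signals M, D and O are proportional to the subunits in each class. The oligomer share is therefore f = O/(M + D + O), in which total loading cancels.

Extra bonds within an existing oligomer leave f unchanged. When a cysteine-rich protein is wholly oligomeric in every sample, f is pinned near one and differences in crosslinking can go unseen. That is when a matched series of reductant doses is needed to loosen the samples.

Here, every non-reduced lane already contains measurable monomer alongside oligomer. Thus f can move in either direction, and a titration is unnecessary. Calculate it directly for each culture, then report the difference between condition means with a confidence interval, treating cultures as the replicates. The collapse on reduction supports disulfide linkage, and those lanes can be used to compare total expression.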